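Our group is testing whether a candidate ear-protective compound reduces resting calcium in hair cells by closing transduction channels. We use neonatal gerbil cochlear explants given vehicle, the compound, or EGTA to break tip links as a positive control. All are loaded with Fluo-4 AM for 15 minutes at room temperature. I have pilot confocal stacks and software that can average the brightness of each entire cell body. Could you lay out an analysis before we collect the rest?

A quick whole-cell average could make an effective compound look weak or inactive. The upper soma is packed with organelles that seem to trap Fluo-4, and their glow survives the loss of transduction, even with your mild loading. If a fraction f of the control signal is trapped and the true cytosolic ratio is r, you will read f + (1 − f)r. For instance, a real 50% drop would appear as 25% if half the signal were trapped. The essential change is to measure the lower half of the cell.

1. Collect stacks covering the full cell, with matched settings across groups. Check exposure for bundles and somata separately, since settings that show bundles can saturate cell bodies.
2. Reslice each cell along its length.
3. Graph brightness from bundle to base in several cells per group, and find the lower limit of the apical puncta.
4. Start the box halfway down the soma and end it just inside the basal pole. Should puncta cross that line, start lower, and apply that rule to all three groups. Give bundles their own regions.
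5. Remove very bright, extruding cells and any with splayed bundles. Decide on damage by shape, because a working compound will dim bundles too.
6. Use integrated density if the boxes are equal in size, or mean intensity if they are not. Divide by the matched vehicle mean. Sample plenty of cells across explants, as even controls vary considerably.
7. Look at the EGTA group first. If its bundles fade but its somata barely do, search the boxes for puncta before judging the compound.

Tip-link breakage roughly halves basal fluorescence in chick, probably through hyperpolarization and closure of basolateral calcium channels. That figure is uncalibrated and comes from one kind of preparation, and trapping is inferred from the signal's appearance and failure to respond. Let your own profiles and EGTA control establish what holds in gerbil.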